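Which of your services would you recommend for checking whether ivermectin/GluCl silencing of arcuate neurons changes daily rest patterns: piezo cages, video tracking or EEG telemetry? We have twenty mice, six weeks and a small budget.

I'd choose piezo cages. They record sleep and wake continuously for weeks with no additional surgery and little scoring cost, which suits silencing that develops over hours and lasts for days.

Assuming GluCl is already expressed, I'd use ten GluCl mice and ten with a control construct, such as the β subunit alone, balanced for sex and age:

1. In week one, house them singly, allow three days to acclimatise, and record four baseline days.
2. In week two, give everyone vehicle and keep recording.
3. In weeks three and four, give everyone one ivermectin dose of 5 mg/kg i.p. at the same clock time, and follow the effect and washout. The usable range appears narrow: 2.5 mg/kg may do nothing, while 10 mg/kg can itself reduce sleep and be mistaken for silencing. This may vary with strain, vehicle and GluCl version, so check that your controls' sleep stays unchanged.
4. In weeks five and six, repeat the dose if baseline has returned, lowering it if control sleep shifted, then collect brains to check expression.

If you still need to inject virus, allow three to four weeks for expression, fit baseline and vehicle into the last of those, and run one ivermectin round.

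Compare the change from vehicle between groups, looking at hourly sleep, light and dark totals, and bout length. Weigh mice and food daily at a fixed time, since arcuate silencing can change feeding, which in turn changes rest. Torpor can also be scored as sleep, so check body temperature if intake falls and apparent sleep rises.

Video is the better choice if you mainly care about movement or time at the feeder and nest, though it needs infrared lighting and struggles with mice hidden in bedding. EEG telemetry is best if you need reliable REM and NREM staging or sleep depth, but it costs the most, and surgery and recovery would take about two of your six weeks. I'd save it for confirming a piezo result in a smaller group.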